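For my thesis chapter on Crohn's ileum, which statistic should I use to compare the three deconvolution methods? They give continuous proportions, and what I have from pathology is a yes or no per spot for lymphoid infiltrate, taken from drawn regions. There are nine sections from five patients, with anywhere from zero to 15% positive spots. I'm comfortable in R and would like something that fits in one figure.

Use the area under the ROC curve (AUROC), calculated per section. It measures how well each method ranks positive spots above negative ones, needs no threshold, and is comparable across sections with different positive rates. For the score, sum the lymphoid proportions, using the same cell types for every method. I'd use T and B cells and leave out plasma cells, which fill the lamina propria outside aggregates.

In pROC, use roc(label, score, levels = c(0, 1), direction = "<"), then auc(). Setting the direction stops it from flipping a method that performs worse than chance. AUROC is undefined for sections with no positives, so give their median predicted lymphoid fraction in the caption or text.

Outlines can omit whole infiltrates, penalizing methods that find them. Yours may be fine, but check all nine sections for unmarked hotspots from any method. Have a pathologist grade those blind, shuffled with outlined and random spots. If correcting or excluding disputed spots changes the ranking, call it unresolved.

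For the figure, put method on the x axis and AUROC on the y axis, with one point per section, colored by patient, and lines joining the same section. Average within patients, then mark the mean across patients. Report paired differences and how many patients favor each method. Skip significance tests, since neighboring spots aren't independent and a two-sided exact Wilcoxon test on five patients cannot reach 0.05.

If false positives are your main concern, add average precision from yardstick as a second panel, marking each section's positive fraction as its chance level. It suffers much more than AUROC from omitted infiltrates.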